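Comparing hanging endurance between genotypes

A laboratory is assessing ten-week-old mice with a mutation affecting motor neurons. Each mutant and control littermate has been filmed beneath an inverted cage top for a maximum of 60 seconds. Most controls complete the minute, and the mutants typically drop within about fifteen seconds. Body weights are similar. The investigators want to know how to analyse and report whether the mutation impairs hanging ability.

Use the cage-top latencies as the outcome and compare the genotypes directly. Plot the proportion still hanging against time, treat mice that complete the minute as censored at 60 seconds, and apply a log-rank test with one observation per animal. Report group sizes, the proportion finishing and the mutants' median latency. Give the control median as exceeding the limit.

A grid can mislead when impaired mice last as long as healthy ones by staying still, hooking their hind paws and curling their tails around the bars. Matching times then leave strength undecided, and it becomes necessary to score those holds and test on a single thin rod. Here the mutants already fall early. Whatever holds they attempt, the deficit is plainly visible, and a harder task is unnecessary for this question.

Review the recordings in the ordinary way to confirm that each mouse had gripped before inversion and did not simply jump. Then report the reduction in hanging endurance, bearing in mind that hang time is not a direct measurement of muscle force.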